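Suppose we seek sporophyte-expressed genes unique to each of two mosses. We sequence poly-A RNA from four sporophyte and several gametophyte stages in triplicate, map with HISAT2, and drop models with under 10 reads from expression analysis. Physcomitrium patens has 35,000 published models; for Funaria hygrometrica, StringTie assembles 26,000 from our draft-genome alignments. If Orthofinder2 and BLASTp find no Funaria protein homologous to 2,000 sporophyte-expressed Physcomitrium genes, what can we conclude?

The comparison treats the two protein sets as equivalent inventories, but they were built differently. The Physcomitrium set is a reference annotation drawing on many tissues, homology and gene prediction. StringTie builds a Funaria model only where these libraries supply enough reads and the draft genome lets them align. An intact Funaria gene that is silent or weakly expressed in the sampled stages therefore contributes no protein, and neither does one in an assembly gap. Agreement between Orthofinder2 and BLASTp offers no protection, since both search the same incomplete set.

Sampling comparable stages might seem to cancel this error, because counterparts of sporophyte genes should often be expressed in sporophytes too. That holds for strongly expressed, conserved genes, but fails for those whose expression has diverged, which are of particular interest here. The shared 10-read filter does not equalize matters either: ten reads can retain an existing Physcomitrium model while being too few to assemble a usable Funaria coding sequence.

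The effect could easily be large enough to matter. The catalogues differ by 9,000 models, more than four times the candidate list. Some of that gap may reflect real duplications or spurious reference models, and a detected paralog would keep many genes off the list, but missed Funaria genes could still explain a substantial share of the 2,000.

The supported conclusion is only that these 2,000 genes have no detectable homolog among the assembled Funaria proteins. They cannot yet be called unique to Physcomitrium. Their proteins should be searched directly against the Funaria genome with tBLASTn or miniprot, followed by checks of syntenic regions and unassembled reads. Intact matches indicate missed annotation and possibly different expression. Genes still absent from well-assembled syntenic regions are credible candidates, with outgroups needed to distinguish gain in Physcomitrium from loss in Funaria.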